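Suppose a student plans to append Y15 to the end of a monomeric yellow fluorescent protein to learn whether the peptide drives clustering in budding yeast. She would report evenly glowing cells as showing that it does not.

Her report could mistake a poor layout or invisible clusters for an inactive peptide.

What could mislead her? In mammalian cells, fusions ending in Y15 assemble weakly, and clustered monomers can look diffuse. Yeast may behave similarly.

What would reveal hidden clusters? Fluorescence anisotropy below that of untagged protein would, because neighboring fluorophores exchange energy. For visible granules, a tagged tetrameric scaffold is worth trying.

What should she do? She should put Y15 at the N-terminus and check assembly in yeast by anisotropy alongside images.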